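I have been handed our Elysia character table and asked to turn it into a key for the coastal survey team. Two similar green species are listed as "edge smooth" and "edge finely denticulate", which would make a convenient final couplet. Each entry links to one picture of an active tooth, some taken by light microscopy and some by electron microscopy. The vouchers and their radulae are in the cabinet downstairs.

Entries like these arise when someone photographs a convenient tooth and lets it stand for the animal. Yet one radula can hold both states, with denticles on an old descending tooth and none on the active one. My couplet could send the same slug to either name.

Before writing it, I will mount radulae from several adults of each species on their sides and number the teeth outward from the active tooth. Above all, I need scanning electron close-ups of every accessible, fully formed edge in both limbs. I will score each position, tilt before accepting smoothness, and mark dirty, hidden or broken edges unscorable. Then I can tally denticulate over scorable teeth by animal and limb.

Little is known about how common mixtures are, so these vouchers must decide. "Smooth" stays only if neither limb shows denticles, with coverage and resolution stated. If I find both states, I will record and illustrate them, then seek a couplet in tooth tips, pericardium or dorsal sinuses, checked against reproductive anatomy and DNA.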